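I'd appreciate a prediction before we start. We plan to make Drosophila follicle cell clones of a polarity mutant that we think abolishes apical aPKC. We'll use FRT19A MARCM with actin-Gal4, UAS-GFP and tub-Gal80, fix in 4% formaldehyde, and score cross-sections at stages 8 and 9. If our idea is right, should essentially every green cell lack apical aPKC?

That prediction treats a staining pattern as an identity. Patterns can look familiar while their membership changes with species or developmental stage. The dye DiI fills a row of three neurons in two related worms, yet copying the names across probably gets all three wrong, because uptake seems to differ.

Your green patches could likewise look like clones while including heterozygous cells. Those would keep aPKC, so even if you're right, you may see a mixture and call the defect partially penetrant.

The particular trouble with actin-Gal4 begins at stage 6, when GFP can appear despite Gal80, probably because the driver becomes too powerful. The evidence is limited, so I can't predict the proportion. Score before stage 6 if you can. For stages 8 and 9, switch to loss of ubiquitin-driven nuclear GFP.

Don't take missing aPKC as proof of genotype, because pipetting can remove both it and nuclear GFP from healthy-looking cells. Tease ovarioles apart with needles, and use 1000 µl tips only after fixation. Look for twin spots, distrust patches beside dimmed nurse cells, and see whether similar patches arise in identically handled flies that cannot make clones.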